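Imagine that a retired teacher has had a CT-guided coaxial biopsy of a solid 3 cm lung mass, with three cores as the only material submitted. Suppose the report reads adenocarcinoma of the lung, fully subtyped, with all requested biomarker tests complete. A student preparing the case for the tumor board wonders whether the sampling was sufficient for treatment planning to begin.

1. How does a core diagnosis arise, and when can it mislead?

The pathologist examines thin samples of the mass. These miss about a tenth of solid cancers, so a cell block from fluid aspirated after coring is normally added to recover about half of those.

2. Could this patient be among those missed?

No. His cores show cancer and establish its subtype. A negative block would not overturn that, and a positive one would only agree.

3. What should the board do?

It should accept the diagnosis and proceed to staging and treatment planning.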